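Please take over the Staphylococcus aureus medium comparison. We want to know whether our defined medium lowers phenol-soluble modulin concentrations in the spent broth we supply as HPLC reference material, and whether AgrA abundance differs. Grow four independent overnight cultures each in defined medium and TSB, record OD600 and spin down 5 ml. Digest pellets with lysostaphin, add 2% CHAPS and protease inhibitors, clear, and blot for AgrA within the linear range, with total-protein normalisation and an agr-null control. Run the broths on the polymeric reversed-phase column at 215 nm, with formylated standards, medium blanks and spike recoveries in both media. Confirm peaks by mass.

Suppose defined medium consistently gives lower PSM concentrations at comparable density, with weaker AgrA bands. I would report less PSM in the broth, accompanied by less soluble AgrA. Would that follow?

The two media could affect the measurements as well as the bacteria, so I would examine each half of your statement for that. TSB contains abundant peptides that absorb at 215 nm and could inflate apparent PSM peaks. Medium blanks and mass confirmation address that, while formylated standards match the main secreted forms. PSMs are also sticky, and they might be lost more readily to surfaces from a defined medium with few competing peptides. Spike recoveries in both media should expose such unequal analytical losses. Comparable density makes simple biomass differences an unlikely explanation, and concentration in the broth is what matters for your product anyway.

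For the blot, growth medium can alter the cell wall and its sensitivity to lysostaphin. Poorer lysis would reduce the release of AgrA and other cytoplasmic proteins together, however, so total-protein normalisation should largely compensate. Protein A can bind antibodies and often rises when agr activity falls, but it runs well above AgrA, and the agr-null control helps establish which band is specific. Working within the linear range deals with saturation.

The extraction deserves the most thought. CHAPS is mild, so aggregated or DNA-associated AgrA could be discarded during clearing, and that fraction need not be equal in the two media. This would weaken a claim about total cellular AgrA, but you explicitly say soluble AgrA, which is what the cleared extract measures. Likewise, band intensity does not reveal phosphorylation, and an overnight pellet is a snapshot whereas PSMs accumulate over hours. Those points would matter if you claimed that reduced AgrA caused the lower concentrations or that synthesis per cell had fallen. Saying that one finding accompanies the other claims neither.

Provided the listed controls behave, I am fairly confident that your reading follows, and the risk that either difference is merely a measurement artefact seems low. Go ahead as planned and report less PSM in the defined-medium broth, accompanied by less soluble AgrA.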